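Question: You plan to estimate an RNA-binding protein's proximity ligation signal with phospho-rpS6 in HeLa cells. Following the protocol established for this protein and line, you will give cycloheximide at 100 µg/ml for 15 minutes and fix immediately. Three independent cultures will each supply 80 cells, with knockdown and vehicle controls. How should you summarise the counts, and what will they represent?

Model answer: Live cells are treated just before measurement, which can elicit responses that masquerade as normal behaviour. Delivering reporter genes into cotton with Agrobacterium, for instance, also activates wound genes. For such an artefact to arise here, the treatment must be harsh enough to disturb the association. Emetine, or an hour of cycloheximide at 200 µg/ml, can do so, lowering dots alongside eIF2α phosphorylation, probably through initiation arrest.

The stated dose and duration, however, preserve this protein's signal without inducing that marker, and immediate fixation prevents further exposure. The counts therefore represent roughly the untreated association, and the protocol needs no change. Average dots per cell within each culture, subtract its knockdown background, and report the mean and spread of the three culture values.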